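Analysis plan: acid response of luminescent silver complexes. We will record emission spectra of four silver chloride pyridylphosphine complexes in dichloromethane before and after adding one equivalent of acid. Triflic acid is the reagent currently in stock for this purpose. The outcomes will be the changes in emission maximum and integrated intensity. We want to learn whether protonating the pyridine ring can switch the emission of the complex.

An emission change will count as switching only after NMR shows that silver remains bound. Triflic acid strips silver from one aminophosphine complex by protonating phosphorus, whereas cold HCl protonates its nitrogen with Ag–P intact. Whether pyridylphosphines follow suit is unknown, but released ligand could alter the emission and imitate a switch.

For each complex, 10 mg in CD₂Cl₂ will receive 1 equiv of 4 M HCl in dioxane at −70 °C. We will acquire ¹H and proton-decoupled ³¹P spectra between −70 and −50 °C. Decoupling prevents P–H splitting from being read as silver splitting.

A complex passes if it shows N–H and a new silver-split phosphorus resonance. A phosphorus singlet with a proton doublet of about 500 Hz will be classed as silver loss, ending use of this recipe for that ligand. Residual neutral complex will be recorded, as conversion may be partial.

Only passing complexes will enter the emission analysis. They will be acidified cold with HCl and measured in a cryostat at −60 °C, against neutral controls at the same temperature.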